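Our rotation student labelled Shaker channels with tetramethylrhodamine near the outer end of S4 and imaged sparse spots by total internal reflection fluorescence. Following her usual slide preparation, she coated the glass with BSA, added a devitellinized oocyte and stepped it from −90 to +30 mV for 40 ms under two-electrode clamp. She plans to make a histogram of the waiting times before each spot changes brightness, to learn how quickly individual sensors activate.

Those waiting times may include the time taken for the voltage to arrive. The spots sit in membrane pressed against the coverslip, and BSA provides only a few nanometres of clearance. Beneath an oocyte, such a narrow film can impose a charging time of around 10 ms or more, a substantial part of her pulse, while the electrodes register a crisp step.

She needs to prop the membrane up on a hydrated layer that carries ions yet leaves the dyes inside the evanescent field. Polyethylenimine of about 750 kDa serves this purpose despite its positive charge. She should incubate thoroughly cleaned glass with roughly 8.6 mg/mL in recording saline for half an hour, wash it extensively and mount the peeled cell without letting the surface dry.

This preparation has mostly been used with much longer pulses, so hers need validating. Underside di-8-ANEPPS signals on coated and bare glass will show whether charging is several times faster than activation. She should also check that spots remain resolvable and that their mean time course agrees with cut-open fluorimetry.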